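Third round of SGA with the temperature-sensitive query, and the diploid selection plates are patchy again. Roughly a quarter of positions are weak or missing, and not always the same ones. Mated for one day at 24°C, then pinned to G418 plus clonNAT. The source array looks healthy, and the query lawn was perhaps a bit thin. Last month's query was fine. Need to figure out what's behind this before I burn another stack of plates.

My best bet is the thin lawn, since dropouts that move between rounds suggest uneven transfer. A temperature-sensitive query may also grow and mate slowly at 24°C, making one day marginal. In order, I should check:

1. Too few query cells. I'll spread about 1 mL of fresh saturated culture per plate and grow it for two or three days at 22 to 24°C until confluent, using a fresh lawn for every few pinnings.
2. Weak mating or partial temperature stress. I'll allow two days for mating, measure the incubator's actual temperature, and keep diploid selection permissive too.
3. Poor pin contact. If gaps cluster by region, I need level, evenly dried plates and a check of the pads and pressure.

First I'll look at the old mating plates, if I still have them, to see whether the gaps match thin spots. Then I'll run one array plate against thin and dense lawns, mating for one and two days, with last month's query alongside. Rescue by density points to the lawn, rescue by time points to slow mating, and patchiness with both queries points to pinning or plates.

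If only this query still fails, I'll restreak it from the freezer, confirm its clonNAT resistance and temperature sensitivity, and try another isolate. The full stack waits until the pilot fills in.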